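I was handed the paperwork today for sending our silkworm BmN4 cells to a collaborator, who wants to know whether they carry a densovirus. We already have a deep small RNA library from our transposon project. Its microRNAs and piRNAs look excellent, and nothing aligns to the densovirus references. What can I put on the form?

For now, I can only write "undetermined; no viral small RNAs detected." The library shows what the silencing pathways process. Mosquito cells can carry densovirus without yielding such reads, even when another infected stock of the same line yields plenty. That evidence is thin, but I can't assume silkworm cells are exempt, and deeper sequencing won't find RNAs that were never made. I'll test the stock we're shipping by PCR on extracted DNA, with two viral amplicons, a host gene, and positive and water controls. Only a controlled negative earns "virus not detected."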